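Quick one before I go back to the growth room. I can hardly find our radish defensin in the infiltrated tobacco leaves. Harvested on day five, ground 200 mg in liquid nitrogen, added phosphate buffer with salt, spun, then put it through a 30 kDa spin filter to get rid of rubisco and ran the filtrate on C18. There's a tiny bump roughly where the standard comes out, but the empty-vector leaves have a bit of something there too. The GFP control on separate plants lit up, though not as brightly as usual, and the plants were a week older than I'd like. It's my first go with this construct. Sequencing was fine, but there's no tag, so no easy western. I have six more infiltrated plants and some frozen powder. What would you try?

I'd suspect the spin filter first. Although radish defensins are only about 6 kDa, they are cationic and can stick to the membrane or stay behind with the retained protein. Some may also remain on the cell wall pellet. Weak expression comes next, given the older plants and dimmer GFP. For now, I wouldn't count that bump as defensin.

Skip the filter and extract some frozen powder in about five volumes of cold 1% TFA or 5% acetic acid for 30 minutes. This releases basic peptides and leaves much of the rubisco in the pellet. Spin hard, load onto a C18 cartridge, wash with 0.1% TFA, elute with 60% acetonitrile containing 0.1% TFA, then dry and redissolve in a small volume.

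Alongside, spike an easily visible amount of standard, say 10 µg, into two portions of empty-vector powder and take one through each method. If the old method loses it, you've found a recovery problem. If the spike survives but your samples stay blank, look at expression. Get LC-MS on the peak if you can, allowing for four disulfides and a possible N-terminal pyroglutamate, since UV alone won't distinguish it from the background.

While you're in the growth room, harvest three plants around day seven, or now if they're past that, and keep three for an apoplastic wash if the construct has a signal peptide. Vacuum infiltrate fresh leaves with your salty buffer, blot, and spin at about 1,000 g for ten minutes. That gives you secreted protein with very little rubisco.

If there's still nothing, check the transcript, confirm the design includes that signal peptide, and reinfiltrate four- to five-week-old plants with p19, putting a GFP patch on the same leaves.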